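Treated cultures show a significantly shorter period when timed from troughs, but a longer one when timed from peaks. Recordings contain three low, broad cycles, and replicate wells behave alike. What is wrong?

Most likely the waveform or baseline is changing, and the period may not have changed at all. In a stable rhythm, peaks and troughs must give the same period. On a falling baseline, peaks appear early and troughs late. If that baseline flattens faster than the rhythm damps, the displacement shrinks, stretching peak intervals and compressing trough intervals. Low, broad cycles are especially vulnerable, and replicates share the bias, so a small p-value is no protection.

Plot the raw traces, subtract a centered 24-hour running mean (losing 12 hours at each end), and retime both markers. If they converge, drift was probably responsible. Over the same window, also fit a damped cosine and time the rising and falling crossings of the mean. Compare groups separately for all five estimates, since averaging hides conflicts and the fit can be biased too.

If disagreement remains, overlay the cycles scaled to equal height. A progressively slower rise and faster fall indicates changing shape, which you should report as a treatment effect if controls lack it. If only the first cycle differs, suspect an acute response to dosing or medium change and exclude the first 24 hours.

Next time, record five or six cycles, with pilot-tested synchronization, such as 100 nM dexamethasone for an hour in mammalian cells, and well-sealed plates. Claim a period change only when peaks, troughs, both crossings and the fit agree in direction. Otherwise, show all five and report the effect as unresolved.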